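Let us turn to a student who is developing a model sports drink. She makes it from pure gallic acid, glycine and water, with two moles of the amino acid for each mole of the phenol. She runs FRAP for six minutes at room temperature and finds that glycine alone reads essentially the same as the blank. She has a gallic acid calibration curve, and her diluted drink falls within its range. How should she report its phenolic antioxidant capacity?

Notice that her amino acid is glycine, which has no thiol group. Had she chosen cysteine, that quiet control would be misleading. A twofold excess of thiol can roughly double a phenol's FRAP signal, sometimes approaching fivefold, and she would need mercury(II) masking for the phenolics or CUPRAC for an additive total. But nothing in her bottle supplies a thiol, so the ordinary calculation is right. She subtracts the blank, reads the concentration from her curve, multiplies by the dilution factor and reports gallic acid equivalents.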